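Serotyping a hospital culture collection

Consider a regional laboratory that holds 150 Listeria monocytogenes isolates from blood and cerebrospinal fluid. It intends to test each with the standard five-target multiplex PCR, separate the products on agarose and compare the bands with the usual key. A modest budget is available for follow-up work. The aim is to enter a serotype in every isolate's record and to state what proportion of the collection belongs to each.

One pattern in the key must be treated as provisional. The combination of prs and LMOf2365_2059 alone is normally read as 1/2b, 3b or 7. However, 4b strains of sequence type (ST) 782 give it because they lack LMOf2365_1900, and some 1/2a strains give it because they lack lmo0737 and carry LMOf2365_2059. Reading it at face value inflates the 1/2b count and conceals members of hypervirulent clonal complex 2. The fraction of 1/2b profiles affected has not been established. Since the PCR reports gene content accurately, repetition, repurification and in silico PCR all reproduce the error.

1. Record each PCR profile separately from the serotype.
2. Accept a 1/2b profile where independent typing places the isolate in an established 1/2b clone, such as ST5.
3. Confirm the remainder. Sequence each genome and cluster it with references of known serotype by core-genome multilocus sequence typing (MLST), disregarding the software's PCR-serogroup output.
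4. Alternatively, use agglutination or ELISA with both O and H antisera. O antigens separate 4b from 1/2b, and H antigens separate 1/2a from 1/2b. Either route corrects the error, although sequencing can be costly and agglutination is slow and sometimes hard to read.
5. If neither is affordable, seven-locus MLST should flag the known problem clones, but it is unproven as a separate screen.
6. If only some isolates can be confirmed, sample the 1/2b profiles from each source. Serotype single-colony cultures beside known 1/2a, 1/2b and 4b controls, repeating the test if the controls fail. This reveals whether those isolates were misassigned, without revealing why.
7. If any types as 4b or 1/2a, use that result and confirm the rest. If none does, keep the PCR as a screen, remembering that samples can miss uncommon clones.

In the final tally, list every unverified isolate with this pattern as "1/2b PCR profile, serotype unconfirmed."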